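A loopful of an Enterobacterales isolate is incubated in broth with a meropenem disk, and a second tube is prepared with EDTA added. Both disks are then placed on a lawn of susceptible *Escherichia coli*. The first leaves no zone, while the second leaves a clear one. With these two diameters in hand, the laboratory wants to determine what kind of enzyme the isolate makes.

Each zone reflects surviving drug, and roughly:

Drug destroyed = cell number × activity per cell × time.

At about 500 times the MIC inoculum, even a weak chromosomal serine enzyme can empty the disk. EDTA could reduce activity by inhibiting a metallo-β-lactamase or, though this is unproven, reduce cell number. Both enlarge the zone.

Separating these explanations requires carbapenem MICs, carbapenemase PCR, and a controlled repeat comparing imipenem with imipenem-relebactam. Zone recovery supports a serine enzyme. Because real metallo-β-lactamase producers can show low MICs, negative PCR and ceftazidime-avibactam susceptibility, finish inhibitor testing or sequencing before discounting the result or ending precautions.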